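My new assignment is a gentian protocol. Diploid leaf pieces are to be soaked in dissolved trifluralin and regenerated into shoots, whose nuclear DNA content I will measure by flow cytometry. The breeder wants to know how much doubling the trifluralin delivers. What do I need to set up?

Gentiana can turn polyploid spontaneously during regeneration, so my raw total might flatter the drug. There is no established general rate to deduct, which means measuring ours.

I'll assign pieces from one stock at random to trifluralin or solvent alone, across several vessels, keeping everything else equal. I need around 60 controls that regenerate, and one shoot tested per piece in both groups. Keeping tetraploids apart from mixoploids, I'll take treated yield less control yield, with confidence limits. I'll tell the breeder that trifluralin worked only if that gap is clearly positive.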